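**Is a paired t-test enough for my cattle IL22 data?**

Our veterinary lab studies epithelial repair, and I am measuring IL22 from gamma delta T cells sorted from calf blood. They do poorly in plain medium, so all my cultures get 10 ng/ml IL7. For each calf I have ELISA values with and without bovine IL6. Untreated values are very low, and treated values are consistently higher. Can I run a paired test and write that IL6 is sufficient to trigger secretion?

**Best answer**

Your test can support "IL6 increases IL22 in the presence of IL7." If that is all you need, you are finished. Claiming sufficiency takes another experiment, because every cell that saw IL6 also saw IL7. A survival factor can act as a costimulus without producing a signal of its own, and that contribution never appears in the untreated wells. For IL7 and IL22, the evidence is confined to a mouse lymphoma line, so here is how to check in cattle.

1. Wash the cells thoroughly into medium lacking IL7, and use that medium for your dilutions too.
2. Divide them between no IL7 and your usual 10 ng/ml. Give each group 0, 1, 10 and 50 ng/ml IL6. Using only the top dose could hide synergy at a plateau.
3. Add a stimulus known to induce IL22 in your cells to both groups as a separate control. With four replicates, that makes 40 wells per calf. After a poor sort, trim doses but keep the group lacking IL7.
4. Collect supernatants at 24 hours and count the live cells in each well. This limits starvation, although it may miss enhancement that takes two days.
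5. At each dose, subtract the group's own zero-IL6 mean. The increase without IL7 is the one that addresses sufficiency. Subtract it from the increase with IL7 to get the interaction, and test that against zero with calves as your replicates.
6. Redo the arithmetic using IL22 per live cell, and inspect the positive controls. This matters especially for your cells, since their dislike of plain medium could imitate synergy.

If they fade even within a day, try a shorter assay or find the smallest IL7 dose that sustains them, and keep the qualifier about IL7 in your conclusion. Mention the earlier culture in IL7 either way, because washing may not undo priming.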